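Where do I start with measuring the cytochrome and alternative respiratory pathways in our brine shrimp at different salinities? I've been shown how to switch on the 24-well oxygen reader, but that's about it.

Start by getting a steady, uninhibited rate at one salinity. I'd use nauplii of one age, hatched at 35 ppt and 25°C.

- Calibrate with air-saturated water and fresh 1% sodium sulphite at your working temperature.
- Try 5, 10, 20 and 40 rinsed nauplii in roughly 200 µL wells, scaling up for larger ones. Keep four wells as filtered seawater blanks.
- Seal without bubbles and record in darkness for one to two hours, discarding the first 15 minutes. Choose a density giving a straight decline that stays above 75% saturation.

Next, pilot the inhibitors. Cyanide (KCN) blocks the cytochrome pathway, and SHAM blocks alternative oxidase (AOX). Try 0.1 to 1 mM KCN, then 0.1 to 1 mM SHAM on top, choosing the lowest doses where combined inhibition levels off. Get cyanide training first, prepare it in a fume hood and keep stocks and waste away from acid.

Then run five wells and one matching blank for each of these, with equal pH, exposure time and DMSO (0.5% or less):

- Vehicle gives total respiration.
- KCN gives cyanide-resistant respiration.
- KCN plus SHAM gives the residual. Subtract this from the KCN rate to get AOX capacity.
- SHAM alone helps reveal side effects.

Don't read either drug's change from vehicle as a pathway's share. In intact animals with AOX, either alone can raise uptake, and stress can remove or reverse the rise. This may not happen in brine shrimp at these doses, so check by running all four treatments at every salinity.

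Capacity is what AOX can do when the other route is blocked, so it may exceed normal use. Confirm it with about 100 µM n-propyl gallate in place of SHAM. If the drugs barely work even together, the cuticle may be excluding them, and a fresh homogenate in respiration buffer with succinate is the better preparation.

Finally, compare 15, 35 and 70 ppt after 24 hours of acclimation, using at least three independent hatches. Count the animals afterwards and check their size, stage and survival. Enter each salinity in the software, because brine holds less oxygen, and prewarm the plate and solutions, which prevents much of the early drift.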